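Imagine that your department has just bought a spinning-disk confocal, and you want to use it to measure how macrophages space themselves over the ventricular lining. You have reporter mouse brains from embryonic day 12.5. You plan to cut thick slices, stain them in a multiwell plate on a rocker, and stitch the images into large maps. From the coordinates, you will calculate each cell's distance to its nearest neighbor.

Now, picture one of those cells on the rocker. It has a foothold on the wall and nothing else. By the final wash, some neighborhoods look normal and others are nearly deserted, and your software calls that clustering. Would slower rocking save you? You cannot count on it. Would cryosections? Cells come off there too, and pile up on the slide.

So give them something to hold them. You put the closed brain in agarose and make half-millimeter vibratome slices. Then comes the part I want you to remember: you embed each slice again, straight away. Drop agarose on softly, add a coverslip, let it solidify, and remove the coverslip. Your CD206 and ZO-1 antibodies now diffuse in while the gel shields the surface. Take your coordinates away from where the blade passed, at depths where staining is uniform.

This should keep numbers and positions near those in life, although it has had little independent testing. You have a reporter, so map one field before staining and again afterward, and see whether the coordinates agree.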